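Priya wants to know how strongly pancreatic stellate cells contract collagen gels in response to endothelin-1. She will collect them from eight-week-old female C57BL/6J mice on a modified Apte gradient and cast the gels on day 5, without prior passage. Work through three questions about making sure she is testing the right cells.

**1. Most people would check lipid droplets, EPCAM and CD45. Is that enough?**

No. These preparations contain mesothelial cells alongside fibroblasts. Mesothelium generally lacks EPCAM and CD45, and seeing droplets does not exclude it.

**2. What should she measure?**

She should stain a parallel slide for GPM6A (mesothelium) and SCA1 (fibroblasts), include a mesothelial positive control, and count each against all nuclei.

**3. How should her plan change?**

She should assume a mixture, sort fresh isolates for retinoid-positive, F4/80-negative, SCA1-positive cells, and make both counts on the day she casts the gels.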